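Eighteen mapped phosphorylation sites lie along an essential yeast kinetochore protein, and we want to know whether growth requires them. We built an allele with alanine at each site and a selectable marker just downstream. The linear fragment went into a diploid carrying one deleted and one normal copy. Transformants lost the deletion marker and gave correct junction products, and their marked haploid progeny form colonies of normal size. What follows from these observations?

The normal copy was present throughout integration. Each site therefore had two possible sources, the mutant fragment and the wild-type homolog. Selection demands the marker, and junction PCR demands its position, so complete and partly restored alleles both pass. Recovering viable haploids then favors whichever versions work. Hence normal growth cannot establish that all eighteen sites are dispensable.

Only reading each site distinguishes these outcomes, so sequence the whole gene in haploids from several independent transformants. If restoration recurs, eliminate integration: recover deletion haploids carrying the allele and native promoter on a centromeric plasmid, resequence, and compare with wild type on that vector.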